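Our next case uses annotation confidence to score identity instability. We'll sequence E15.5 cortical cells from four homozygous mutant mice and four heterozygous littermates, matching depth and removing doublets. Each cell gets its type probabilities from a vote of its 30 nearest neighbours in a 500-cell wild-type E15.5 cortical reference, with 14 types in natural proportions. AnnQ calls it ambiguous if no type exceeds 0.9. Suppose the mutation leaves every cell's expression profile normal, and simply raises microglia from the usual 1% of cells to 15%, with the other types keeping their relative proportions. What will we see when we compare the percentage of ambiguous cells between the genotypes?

Let's start with what a cell needs to be called confident. To exceed 0.9, it needs at least 28 of its 30 neighbours to come from one type. Now we look at what the reference can supply: 1% of 500 cells is about five microglia.

So we take a perfectly normal microglial cell and find its neighbours. The five reference microglia come first, and the other 25 places have to be filled by other types. Microglia get 5/30, or 0.17, and even if all the rest belong to one type, that type gets only 25/30, or 0.83. The cell is ambiguous however clean its profile is. Could the reference happen to contain enough microglia to escape this? We would need 28, far beyond sampling variation around five.

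We might hope this cancels, since both genotypes use the same reference with matched depth and doublet removal. It does cancel within each cell type, but our score averages over types, and the mutants have fifteen times the share of a type that always fails. If we call the ambiguous fraction among the other cells a, the heterozygotes score 0.01 + 0.99a and the mutants score 0.15 + 0.85a. The difference is 0.14 times (1 − a). Other rare types and the continuous neuronal lineage may make a substantial, but it would have to approach one to erase the gap.

We will therefore see more ambiguous cells in the mutants, by up to 14 percentage points. As rough illustrations, a 20% background gives 21% versus 32%, and a 50% background gives about 51% versus 58%. It will look like identity instability although only composition has changed. To fix it, we should identify microglia by their markers and compare ambiguity within types or at matched composition, using a larger, balanced reference with well over 30 cells of every type.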